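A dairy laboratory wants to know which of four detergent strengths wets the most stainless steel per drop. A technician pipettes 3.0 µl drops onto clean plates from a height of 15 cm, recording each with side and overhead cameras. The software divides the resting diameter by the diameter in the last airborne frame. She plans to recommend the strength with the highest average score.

The score's denominator comes from pictures of pipetted detergent, a liquid that readily holds air.

**1. Why could that change her recommendation?**

Bubbles add size without adding liquid, and they may be commoner in stronger detergent. For a given footprint, a drop that is half air scores about a fifth too low. The score can therefore fall while wetted area rises, and more replicates will not remove the bias.

**2. What should she compare instead?**

She should rank the overhead area A, measured at one time after settling, keeping liquid volume V and height equal. For a dimensionless score, she can use √(4A/π)/Dₗ, with Dₗ = (6V/π)^(1/3), which is 1.79 mm here.

**3. How can she tell whether her drops are affected?**

The evidence comes from qualitative observations of one surfactant on leaves, so she must examine her own airborne frames. Where the imaged diameter D₀ exceeds Dₗ by more than the scatter of water controls, she can estimate the air fraction as 1 − (Dₗ/D₀)³. If no bubbles show, she should weigh a batch to check the volume. She should also rerank using only bubble-free drops, because bursting can enlarge a footprint.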